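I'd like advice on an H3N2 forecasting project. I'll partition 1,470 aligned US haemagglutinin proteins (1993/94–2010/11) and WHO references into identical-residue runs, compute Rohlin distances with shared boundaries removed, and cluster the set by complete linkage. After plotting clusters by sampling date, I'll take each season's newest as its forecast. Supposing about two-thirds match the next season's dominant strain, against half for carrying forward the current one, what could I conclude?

My first thought is hindsight: clustering all years together lets later sequences influence earlier groupings. Could that manufacture an early warning? The Rohlin distance, including removal of shared boundaries, depends only on the two aligned sequences, so later data cannot make an early isolate more distant from its contemporaries. Complete linkage also limits cluster diameter, so later intermediates cannot chain distant strains together. A variant lying beyond the cut height from the resident strains will separate with or without its descendants. Future data can still shift borderline assignments and the choice of cut, and about three altered calls would erase the advantage. But H3N2 drift variants often differ at several residues and circulate before they dominate, so I would expect most early clusters to be visible at the time.

I also wonder about the WHO references, since they were chosen for their importance, sometimes well after isolation. One could found a cluster before any US sample did. I would use them as labels and date each cluster by its first US isolate, which closes that route.

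Then I consider the margin. Eighteen seasons give 17 forecasts, so I am comparing roughly 11 or 12 hits with 8 or 9. Even three extra wins with no losses would give a one-sided paired probability of 0.125, so the size of the improvement is uncertain.

I would conclude that this sequence-only clustering often picks out the next dominant H3N2 variant a season early, with a promising but unproven edge over carrying the current strain forward. I would report it as retrospective. To call it forecast performance, I would recluster using only sequences available by each February vaccine decision, with a fixed rule for the cut. I expect most early clusters to survive reclustering, although any first sampled after February would come too late for vaccine selection.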